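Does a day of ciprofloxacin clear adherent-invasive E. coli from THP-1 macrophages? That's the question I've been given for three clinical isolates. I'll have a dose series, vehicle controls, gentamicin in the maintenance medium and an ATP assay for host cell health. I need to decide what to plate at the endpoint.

The obvious first move is to plate lysates and credit every missing colony to killing inside cells. But some of these E. coli get out of dying THP-1 cells alive, with no dip in the overall metabolic signal. Gentamicin would erase them from my results.

So I'll wash twice with PBS, plating the second wash for carried-over bacteria, and add 1 mL of RPMI containing neither antibiotic. After 2 h, I'll centrifuge the supernatant and plate what I recover, then plate the same well's 1% Triton lysate. Supernatant divided by supernatant plus lysate gives release during that period.

Could bacteria multiply meanwhile and distort my dose comparison? Possibly, and they'd be too sparse for optical density. For each isolate, I'll draw medium from spare treated and control wells at 20 min, gently spin out macrophages, and plate straight away and after 2 h at 37 °C. An increase means trying a 20 min collection, provided release stays detectable.

I'll report clearance only at doses where both counts are low and the monolayer is still whole.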